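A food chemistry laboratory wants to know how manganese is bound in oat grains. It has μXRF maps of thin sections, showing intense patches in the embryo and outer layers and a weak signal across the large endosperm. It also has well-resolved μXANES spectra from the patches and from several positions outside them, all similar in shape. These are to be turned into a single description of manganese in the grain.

Begin with the signal. In a thin section, a pixel's background-subtracted counts are roughly proportional to the manganese it contains. Spectral quality rises with counts, so a fixed scan time imposes a threshold below which nothing can be fitted. A position can lie outside a patch and still clear that threshold because it is moderately enriched. Similarity among such positions places no constraint on what lies below it.

To see what was covered, mark every position on the thickness-adjusted intensity histogram as high, moderate or low. Then, for a representative map, define

w = (net counts of pixels in the sampled intensity range) / (net counts of all pixels).

Let a species make up fraction f of that manganese and f_rest of the remainder. Amounts add, so

f_bulk = w × f + (1 − w) × f_rest.

Since f_rest can run from 0 to 1, f_bulk can run from w × f to w × f + 1 − w. Suppose w were 0.25 and f were 0.8. The apparently dominant species could then account for anything from 20% to 95% of the grain's manganese. Extra points of similar brightness refine f but leave the interval's width, 1 − w, untouched.

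It follows that the decisive step is to measure f_bulk directly. Take bulk XANES of matched grain, intact or kept frozen to limit chemical change, and base the description on it. Fit it alongside the patch spectra with common standards and calibration, and check coordination by EXAFS, since related ligands can look alike. Next, test whether any blend of the microbeam spectra recreates it. A misfit suggests an unsampled pool, which you can pursue by counting longer, enlarging the beam or summing weak endosperm spectra.

Preparation can also cause a misfit, and experimental support for the bias is thin, so compare ground with intact material if you grind. The problem recedes when w approaches 1 or the blend succeeds. Absent bulk data, give each location's species and loading, and state that whole-grain speciation is unresolved.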